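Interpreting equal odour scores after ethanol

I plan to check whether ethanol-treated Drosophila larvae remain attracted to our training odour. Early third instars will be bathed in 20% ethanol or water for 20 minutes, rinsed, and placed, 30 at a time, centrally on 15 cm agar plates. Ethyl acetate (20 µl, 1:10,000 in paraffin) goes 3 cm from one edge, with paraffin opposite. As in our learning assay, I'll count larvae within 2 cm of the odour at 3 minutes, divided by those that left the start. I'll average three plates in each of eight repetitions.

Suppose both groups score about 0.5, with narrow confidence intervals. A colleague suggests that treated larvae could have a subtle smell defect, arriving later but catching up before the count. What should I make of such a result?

You should conclude that ethanol-treated larvae remain attracted to ethyl acetate, and that their attraction matches the controls under the conditions of your learning assay.

A score of 0.5 reflects strong attraction. A circle of 2 cm radius covers only about 7% of a 15 cm plate, so larvae wandering at random would not gather there in anything like those numbers. The score is also well short of the maximum of 1, and narrow intervals across eight repetitions leave little room for a sizeable difference at the time you count.

Your colleague's scenario is physically possible. The edge of the scoring zone is about 2.5 cm from the centre, which a larva heading straight there could cover in roughly a minute or less, so a slightly slower group could catch up. That would matter if you were claiming identical smell thresholds or approach speeds. Your question, however, is whether an impaired response to the odour could account for a difference in the learning assay, and that assay uses the same count at the same 3 minutes. A delay that has disappeared by then does not shift the baseline score against which learning is measured.

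You do not need a time course for this control. Report both scores and the confidence interval for their difference, state that ethanol left attraction to the training odour unchanged at 3 minutes, and proceed with the learning experiments.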